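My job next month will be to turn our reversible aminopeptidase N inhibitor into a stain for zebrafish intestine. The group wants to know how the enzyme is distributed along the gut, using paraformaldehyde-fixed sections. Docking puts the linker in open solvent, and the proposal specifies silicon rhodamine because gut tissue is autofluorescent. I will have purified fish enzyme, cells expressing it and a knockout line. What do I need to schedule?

I could simply couple the dye and start cutting sections, but then I couldn't interpret a dark stretch of gut. It might lack enzyme, or my probe might not bind. Docking suggests there is room for a dye, yet dyes at exposed positions can still move an inhibitor's potency a long way in either direction, and being a rhodamine is no guarantee. Some inhibitor probes also stain live cells and fail on fixed ones. I don't know whether either applies to our compound, so testing comes before the large synthesis.

First, I'll make small amounts of the silicon rhodamine conjugate and two alternatives, and purify each away from free dye and leftover inhibitor.

Second, I'll run inhibition curves for all three and the parent on the same plate, with the same enzyme, substrate and buffer. Dividing each conjugate's IC50 by the parent's gives me the fold change, with values above one meaning lost potency. I won't borrow the parent's number from another method, because that difference could pass for a dye effect.

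Third, I'll give each probe four wells of expressing cells: live, fixed, live with competitor and fixed with competitor. The competitor will be excess unlabeled inhibitor, added beforehand. Probe concentration, incubation, washes and imaging will be identical.

Fourth, I'll sort the outcomes. Blockable signal both live and fixed lets a probe advance. Blockable signal only in live cells sends me to another dye first. If there is none in either and the IC50 has risen, I'll try a different dye or linker. If the competitor leaves the signal standing, I'll reduce the probe and image unstained cells.

Fifth, I'll put the surviving probes on wild-type and knockout gut sections, fixed exactly as the real samples will be.

I'll tell the group that the dye stays open until then, and that we will scale up whichever conjugate best separates wild type from knockout.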